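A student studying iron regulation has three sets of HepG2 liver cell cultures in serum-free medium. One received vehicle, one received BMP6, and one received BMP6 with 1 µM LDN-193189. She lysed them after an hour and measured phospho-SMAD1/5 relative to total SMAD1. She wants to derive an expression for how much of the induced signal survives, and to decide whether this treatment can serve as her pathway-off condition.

Each reading is a baseline plus an induced part. With TGF-β stimulation, some of the induced part escapes LDN-193189, and removing it takes low-dose SB-431542 as well. Her ligand is BMP6, which does not signal through TGFBR1, so the single inhibitor is appropriate.

Call the baseline U and the induction R. The stimulated reading is S = U + R. If a fraction f survives, the inhibited reading is I = U + fR. Hence f = (I − U) / (S − U). Replicate values near or below zero confirm her pathway-off condition.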